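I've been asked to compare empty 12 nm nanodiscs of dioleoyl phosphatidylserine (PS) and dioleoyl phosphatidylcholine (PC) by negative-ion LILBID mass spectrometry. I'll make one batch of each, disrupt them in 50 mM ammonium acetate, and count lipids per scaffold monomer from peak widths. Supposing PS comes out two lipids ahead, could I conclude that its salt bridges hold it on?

I would be crediting a small difference to the group that looks stickiest. But a group's capacity for bonding may count for little when its partner mostly touches another part of the molecule. Here the scaffold lies mainly against the tails, which are identical in my samples. That may be why headgroups add so little, though the explanation is untested. I risk building a mechanism on scatter.

In this measurement, anionic or hydrogen-bonding headgroups don't raise retention. Dioleoyl PC, PS and phosphatidylglycerol (PG) all give about twenty. The real reductions come with smaller discs or dimyristoyl PG, while PC stays high even with short chains. I'll check homogeneity by size exclusion, hold the laser energy fixed, and compare my estimates with resolved adducts. Unless replicate batches separate the two, I'll report a gap of two as a tie.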